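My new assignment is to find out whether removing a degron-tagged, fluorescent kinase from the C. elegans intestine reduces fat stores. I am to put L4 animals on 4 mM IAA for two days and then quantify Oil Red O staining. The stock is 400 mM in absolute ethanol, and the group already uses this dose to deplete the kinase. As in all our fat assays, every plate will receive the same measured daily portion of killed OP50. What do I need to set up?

The essential step is to give my control plates the same ethanol as the IAA plates. I multiply the stock's ethanol percentage by the final auxin concentration and divide by the stock concentration: 100% × 4/400 = 1%. A customary 0.25% control would leave a fourfold solvent difference in a metabolic assay.

Do I also need a different auxin? With live OP50, lawns grow worse on roughly 4 mM ethanol-dissolved IAA than on the water-dissolved potassium salt of naphthaleneacetic acid, and lean worms could then simply be underfed. That requires the meal to grow on the plate. Ours is dead and measured out beforehand, so bacterial growth has no bearing on the ration. I have no food-related reason to change the recipe.

First, I'll cool the agar to about 50°C and add 10 mL of IAA stock per liter. The control batch gets 10 mL of absolute ethanol per liter.

Second, I'll dispense the usual killed bacteria and put synchronized L4s on both kinds of plate. Untagged worms carrying the receptor go on both as well, to reveal any effect of IAA that is independent of the kinase.

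Third, I'll confirm that this batch works by imaging the intestine at 0, 30, 60 and 120 minutes, expressing background-subtracted signal as a fraction of the untreated mean. I'll also image untreated tagged animals with and without the receptor, in case my baseline is already partly depleted.

Finally, after two days I'll stain all four groups together and photograph them with identical settings. A fall in staining in the tagged strain, beyond any fall in the untagged strain, is what I'll attribute to kinase loss.

I'm going ahead with 4 mM IAA and 1% ethanol controls.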